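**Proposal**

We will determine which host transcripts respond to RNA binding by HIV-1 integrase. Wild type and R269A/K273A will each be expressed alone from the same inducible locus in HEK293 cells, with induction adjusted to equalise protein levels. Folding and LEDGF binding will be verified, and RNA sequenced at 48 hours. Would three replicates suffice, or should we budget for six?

**Review**

Unequal expression is the usual objection, but your matched protein levels answer it. My concern is that every difference between two alleles will be ascribed to a single activity. An edited stretch of protein may have other duties, and replication only measures their combined loss more precisely. Replacing trypsinogen's leading segment with a new cleavage site, for instance, lowers yield and activity. The site looks bad, though the missing segment possibly assisted folding.

Your edited stretch also binds INI1/SMARCB1, a subunit of the SWI/SNF chromatin remodeller. Any transcripts responding to that contact would swell your list of RNA-dependent effects.

R269A/K273A impairs INI1 and RNA binding to a similar degree, and switching to K264A/K266A is unlikely to help, since its isolated domain does the same. Neither your controls nor a catalytic assay would detect this. Before budgeting, test candidate domains against TAR RNA and INI1 residues 183–304 in parallel, subsaturating Alpha assays at about 100 mM NaCl. Include W235F, which binds both, and W235E, which loses both, and confirm by co-immunoprecipitation from your cells. Unless a mutant loses RNA binding while keeping INI1 binding near wild type, rewrite the aim as identifying transcripts that depend on the shared surface, and choose replicate numbers for that claim.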